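Rorc reporter gating is meant to count innate lymphoid cells, a scarce immune population in mice. T cells also bear the reporter, however, and those with little surface receptor evade the usual exclusion. Staining for an independent marker, CD5, reveals the excess.

PCR serotyping is meant to classify Listeria. Strains that have gained or lost marker genes can mimic serotype 1/2b, however often the test is repeated, until serology or genome comparison distinguishes them. Each method lumps together different things that share its chosen sign.

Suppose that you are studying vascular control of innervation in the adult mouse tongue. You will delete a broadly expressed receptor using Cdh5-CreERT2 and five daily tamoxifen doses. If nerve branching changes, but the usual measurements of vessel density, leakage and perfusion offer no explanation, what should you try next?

Cdh5 activity is your gate or band pattern, and it too may cover several populations. In dorsal skin, perineurial cells around nerves express VE-cadherin and are recombined, and receptor loss there can alter branching. If tongue is similar, more vascular assays could chase the wrong cell. Since you are deleting a gene, identification must be followed by a genetic test.

1. Map a reporter against CD31 and neurofilament, seeking labeled, CD31-negative sheaths around axons.
2. Sort on the reporter, and test whether sheath cells express and lose the receptor.
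3. If so, use a driver that separates them from endothelium. Krt19-CreERT does this in skin, but map its targets in tongue first.
4. Meanwhile, attribute the phenotype to "Cdh5-expressing cells."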